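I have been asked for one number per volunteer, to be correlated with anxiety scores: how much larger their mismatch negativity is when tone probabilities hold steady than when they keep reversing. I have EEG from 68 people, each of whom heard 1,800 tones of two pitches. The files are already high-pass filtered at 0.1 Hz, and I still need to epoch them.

My score combines four averages, so its standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise. Conventionally requiring five identical predecessors leaves each n around 55. That shows the mismatch clearly, but noise could bury the phase difference and weaken any correlation. I will require only two, labelling subsequent pitch changes as deviants and each run's third tone as its standard. This should roughly double my trials. Support for two is limited, so I will also check the estimates and confidence intervals under five.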